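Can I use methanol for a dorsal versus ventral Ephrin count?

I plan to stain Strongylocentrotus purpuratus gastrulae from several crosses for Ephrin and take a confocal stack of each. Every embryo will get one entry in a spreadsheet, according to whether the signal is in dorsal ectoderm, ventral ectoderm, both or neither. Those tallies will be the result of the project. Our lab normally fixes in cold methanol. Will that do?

Yes, methanol is adequate for that count.

The fixative matters when you ask where Ephrin sits on a cell. Ectodermal cells send thin, actin-containing threads, called cytonemes, from their basal surfaces into the blastocoel. In embryos fixed in PEM, a cytoskeleton-stabilizing buffer used with formaldehyde, these threads carry most of the visible dorsal Ephrin staining. On limited, qualitative evidence, methanol and ordinary buffered formaldehyde don't show them, so the ligand looks confined to cell bodies.

Your spreadsheet, however, records only which tissue is positive, and the correct tissue stains with all three fixatives. An embryo with labeled dorsal cell bodies goes in the same column as one with labeled dorsal threads.

Report the result as tissue expression, without taking it to mean that the protein stays on cell bodies. A later project on its position within the cells would call for PEM. For this one, fix in cold methanol, stain as you normally do, and score your four categories.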